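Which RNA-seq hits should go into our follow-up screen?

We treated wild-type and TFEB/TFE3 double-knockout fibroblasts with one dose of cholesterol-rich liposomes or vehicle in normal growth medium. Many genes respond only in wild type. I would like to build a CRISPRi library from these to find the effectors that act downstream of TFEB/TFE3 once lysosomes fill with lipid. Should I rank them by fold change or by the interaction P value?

Expression responds to the lipid that cells receive, which can differ at equal doses. Even unstarved, these knockouts can accumulate less dextran and show no detectable cholesterol gain from liposomes. Either ranking could therefore fill your library with genes that stayed silent for lack of cargo.

Before ordering guides, measure uptake across doses and times, including early harvests and extra-high knockout doses. In washed cells, calculate load as treated minus vehicle cholesterol, each per milligram of protein. Confirm lysosomal delivery by imaging. Labs disagree about this deficit, so check it yourself, adding a short dextran pulse.

Next, collect RNA at concentrations chosen separately for each line to equalize load. Keep duration fixed, check vehicle toxicity, and remeasure load in sister wells. For each gene, fit expression = genotype + load + genotype × load over the shared range. Prioritize genes whose lipid responses still differ, and verify TFEB/TFE3 activation in wild type.

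If the loads cannot be matched, postpone the library and try another delivery route.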